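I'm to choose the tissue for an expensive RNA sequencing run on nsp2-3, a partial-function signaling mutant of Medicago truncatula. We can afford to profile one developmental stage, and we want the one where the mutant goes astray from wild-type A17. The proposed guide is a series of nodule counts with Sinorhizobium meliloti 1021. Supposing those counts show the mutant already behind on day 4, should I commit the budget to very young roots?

These counts come from a plant responding to a particular bacterium, so each describes a partnership. With 1021, nsp2-3 has no visible primordia, or nodule precursors, on day 4. It has only primordia on day 10, when A17 has young nodules, and it makes undeveloped nodules by day 18. With Sinorhizobium medicae WSM419, there is no visible early lag, but the infection threads that carry bacteria inward are often abnormal, and day-18 nodules are short and mostly white.

I could thus spend everything on a delay seen with one partner while believing I had found the mutation's general point of failure. A17 wouldn't tip me off, since it reaches the same stages with both on those dates. Nor should I simply switch strains, as it remains open whether WSM419 avoids a mismatch or hides a true early fault. The inexpensive microscopy has to come first.

1. I'll raise twice the seedlings, giving four groups: mutant and A17, each with 1021 or WSM419.

2. When they are five days old, I'll inoculate at an optical density (OD600) of 0.1, keeping the strains apart.

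3. On days 4 and 10 after inoculation, I'll stage roots under the microscope and count primordia and nodules.

4. I'll compare each mutant group with the A17 group sharing its strain. If the gaps differ, I'll record both as strain-dependent. If they agree, I'll record the early phenotype for those two strains.

5. I'll carry all groups to at least day 18 and note nodule length and color, to tell slowness from arrest and pick up later faults.

Then I can allocate the sequencing. If the early gap appears with both strains in our conditions, young roots get the budget. If it appears only with 1021, as I expect, I'll profile developing nodules, which are defective with both, include matching A17 controls, and label every library with its strain.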